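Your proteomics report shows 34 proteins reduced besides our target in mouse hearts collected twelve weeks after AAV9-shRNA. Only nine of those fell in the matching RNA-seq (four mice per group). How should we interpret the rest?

Treat the other 25 as unconfirmed, since missing significance with four mice doesn't mean their RNA was unchanged. Plot protein against RNA fold changes, then consider these explanations:

- Threshold effects or noise are likeliest. Look for downward RNA trends, and require FDR significance and at least two unique peptides.
- Partners of your target may be degraded without it, so check for shared complexes.
- Cardiac shRNA toxicity can reduce mitochondrial and sarcomeric proteins. Check Nppa, Nppb and fibrosis.
- Off-target translational repression is possible, particularly if their 3′ UTRs are enriched for seed matches.

Confirm the most interesting few by western blot or targeted mass spectrometry. Those that also fall with a second hairpin, ideally at about four weeks, are probably real consequences of losing your target.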